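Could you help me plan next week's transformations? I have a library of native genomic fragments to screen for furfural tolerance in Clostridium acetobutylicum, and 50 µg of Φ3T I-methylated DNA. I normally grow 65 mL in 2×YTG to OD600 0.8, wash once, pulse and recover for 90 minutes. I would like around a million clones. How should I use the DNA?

Most people would begin by spreading the DNA over more cuvettes. At the few thousand transformants per microgram typical of your preparation, however, the whole stock would leave you about tenfold short. Harvesting much earlier offers more, potentially orders of magnitude.

Inoculate 310 mL of 2×YTG with 10 mL of vigorous starter, and collect it at OD600 0.2–0.25. The fivefold larger volume makes up for the thin culture. Give the cells two washes in ice-cold anaerobic sucrose-phosphate buffer, take them up in 1.6 mL and add DMSO to 10%. For each chilled 4 mm cuvette, use 590 µL and 10 µg of DNA, at 2.0 kV, 25 µF and infinite resistance. Recover in 10 mL of medium at 37°C for at least four hours, then plate tenfold dilutions to avoid lawns.

This has not worked equally well for everyone, so rehearse with empty replicating vector before spending the library. Divide colonies by micrograms and by the fraction plated, and aim above your target, since recovery can produce siblings.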